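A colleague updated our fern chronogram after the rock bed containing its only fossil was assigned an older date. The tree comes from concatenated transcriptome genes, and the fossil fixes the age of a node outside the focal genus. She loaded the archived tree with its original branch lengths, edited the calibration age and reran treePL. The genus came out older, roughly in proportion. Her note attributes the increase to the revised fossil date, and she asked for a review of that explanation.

Her explanation holds. Crown age is roughly the calibration age multiplied by the ratio of crown depth to calibrated node depth. Had she reassembled, realigned or refiltered the sequences, that ratio could have moved without any change in relationships, and she would have needed to date alternative matrices to identify the cause. She reused the archived branch lengths, however, so processing contributed nothing to the increase. A roughly proportional shift is just what an older calibration should produce. The note can go ahead, giving both calibration ages and the corresponding estimates.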